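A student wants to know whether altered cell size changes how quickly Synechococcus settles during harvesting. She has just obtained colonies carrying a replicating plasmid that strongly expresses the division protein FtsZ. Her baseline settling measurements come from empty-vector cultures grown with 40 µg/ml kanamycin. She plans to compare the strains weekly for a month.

**1. What must she establish before measuring settling?**

She needs a sustainable kanamycin dose, possibly around 4 µg/ml. The control's dose may favor extra plasmid copies and lethal FtsZ levels.

**2. How should she find it?**

She should test twofold steps from 40 to 1.25 µg/ml, subculture repeatedly, and check centrifuged samples for blue supernatant, indicating lysis. Both strains should then be compared at a dose that preserves growth and plasmid without lysis.

**3. Would one green flask at 20 µg/ml settle the matter?**

No. Initial tolerance can be roughly fourfold higher than lasting tolerance.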